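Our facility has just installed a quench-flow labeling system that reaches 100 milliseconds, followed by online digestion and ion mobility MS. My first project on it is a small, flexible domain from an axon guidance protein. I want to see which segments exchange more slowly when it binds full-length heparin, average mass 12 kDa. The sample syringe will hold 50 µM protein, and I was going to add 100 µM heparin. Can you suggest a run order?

Begin with a heparin titration in which protein outnumbers chains. Faster mixing cannot undo what happens in the sample syringe, where long chains bind multiple proteins and may promote aggregation. At equimolar heparin or above, you risk protection across the whole domain and peptide losses that ion mobility will not repair.

First establish that the complex forms at your labeling salt concentration. Run free protein, then 5:1 protein to chains, then 2:1. Using mg/mL = protein µM × chain kDa / (1000 × ratio), load 0.12 and 0.30 mg/mL heparin respectively.

Collect deuterated points from 100 milliseconds through 30 seconds, since scarce heparin may leave only an early signature. Review peptide recovery and raw envelopes alongside uptake. Repeat the lowest dose that yields a confined footprint with intact coverage, lowering it further for global protection or edging upward for no response.

Give priority to basic segments whose protection deepens with dose. A protected flexible segment could instead be folding, so confirm key sites with mutants.

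This ratio is only lightly tested, and findings differ among laboratories. Verify it on your system before a full series.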